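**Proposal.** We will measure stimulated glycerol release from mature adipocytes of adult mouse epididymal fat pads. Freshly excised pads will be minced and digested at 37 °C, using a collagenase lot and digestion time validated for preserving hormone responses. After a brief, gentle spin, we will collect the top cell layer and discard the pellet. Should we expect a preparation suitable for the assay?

**Review.** Overdigestion is the usual objection, but the validated enzyme lot and timing answer it.

The plan also throws away one fraction unseen, which lowers yield and skews a sample whenever the wanted cells travel with that fraction. Adipocytes differentiated in culture can do so. OP9 stromal cultures induced for six days pellet even their large adipocytes, although some other cultures yield floating ones, and the difference is unexplained.

Such a loss requires adipocytes that sink. These are mature cells taken directly from adult fat, each almost filled by a lipid droplet that makes it lighter than the buffer. Flotation is the appropriate way to collect them.

Expect a creamy layer of adipocytes above a pellet of stromal, vascular and blood cells. Proceed as written, lifting the layer with a wide-bore pipette and washing it in warm buffer before the assay.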